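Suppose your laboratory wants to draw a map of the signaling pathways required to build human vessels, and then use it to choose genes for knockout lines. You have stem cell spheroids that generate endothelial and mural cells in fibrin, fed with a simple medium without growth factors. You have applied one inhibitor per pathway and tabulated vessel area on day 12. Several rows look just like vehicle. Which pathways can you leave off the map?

Each number in that table is the end of a building process. In plain medium, networks begin inside the spheroids, probably supported by the cells' own signals. Supply VEGF and FGF2, and more vessels sprout outward early on. By day 12 the areas are much alike, so the number hides the history.

Now consider Notch. Block it with DAPT in plain medium and you can get thinner, shorter vessels covering a normal area. Block it with supplements present and you can lose vessels altogether. Your table would have you cross out Notch.

Before removing any pathway, rerun every inhibitor in plain medium alongside medium with 50 ng/mL VEGF and 20 ng/mL FGF2. Compare each with its own vehicle on the same plate, examining shape as well as area. Keep pathways implicated in either condition, and label them medium-dependent when an inhibitor-by-medium interaction holds across independent differentiations. Then choose your knockouts.

This picture rests on limited evidence, largely morphological, so verify the early sprouting difference in your own line.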